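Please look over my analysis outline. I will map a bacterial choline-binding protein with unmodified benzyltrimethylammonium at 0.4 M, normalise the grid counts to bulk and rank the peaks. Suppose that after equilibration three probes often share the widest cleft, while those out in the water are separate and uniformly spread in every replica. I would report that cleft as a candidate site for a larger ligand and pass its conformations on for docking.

Probe maps arise from counting where molecules sit over many frames and dividing by the count expected in bulk solvent. They can mislead when the bulk itself is uneven, as happens with protonated isoindoline started in a layer around a protein at about 1 M in GAFF2/TIP3P.

In the case you describe, the equilibrated water holds separate, uniformly spread probes with the protein present. That is the observation that decides the matter, even for a charged aromatic. Three probes sharing a cleft are then a local enrichment, and they give you no reason to alter the model. Adding repulsion between probes could remove the very shared occupancy you want to find.

Follow your outline. Discard equilibration, align the frames on the protein, accumulate the grid and divide by the density measured well away from the surface. Rank the peaks, compare their positions across replicas and select representative frames of the occupied cleft. Keep the probe unmodified, report the cleft as a candidate and send those frames for docking.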